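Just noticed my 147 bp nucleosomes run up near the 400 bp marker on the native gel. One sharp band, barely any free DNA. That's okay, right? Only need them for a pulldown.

Yes, that's normal. A 147 bp nucleosome commonly runs around the 400 bp marker on a native polyacrylamide gel, because the octamer adds bulk and cancels part of the DNA's charge. The exact position varies with the gel and buffer, so the ladder isn't giving you a true size. One sharp band with barely any free DNA is just what you want.

Go ahead with the pulldown. Keep the nucleosomes at 4°C rather than freezing them, use around 100 to 150 mM salt with a little nonionic detergent, and include beads-only and free-DNA controls so you can tell nucleosome binding from general stickiness.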